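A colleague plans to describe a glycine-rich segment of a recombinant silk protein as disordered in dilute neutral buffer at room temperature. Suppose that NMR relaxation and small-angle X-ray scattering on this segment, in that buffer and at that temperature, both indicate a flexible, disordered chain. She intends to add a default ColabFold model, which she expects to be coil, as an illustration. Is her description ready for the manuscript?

Her description is sound. Predicted coil misleads when it is the only evidence for disorder and the repeats are barely aligned, as with MMseqs2 on silkworm fibroin's first repeat domain. That situation calls for a Jackhmmer rerun. Here, relaxation and scattering establish disorder under the very conditions she describes, so her conclusion rests on no alignment, and another search is unnecessary. She should cite those measurements as the evidence, caption the model as an illustration with its search method, depth and pLDDT, and keep the description as planned.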